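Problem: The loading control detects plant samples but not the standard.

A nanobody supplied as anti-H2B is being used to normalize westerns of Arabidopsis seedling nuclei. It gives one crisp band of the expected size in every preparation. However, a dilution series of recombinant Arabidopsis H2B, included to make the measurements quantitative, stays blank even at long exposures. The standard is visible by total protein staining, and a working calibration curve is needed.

Possible cause: The reagent may need the H2A–H2B heterodimer. Nuclear samples supply both histones, which can probably reassociate wherever they overlap after transfer. A crisp band thus does not establish that H2B alone carries the epitope, and fresh H2B would not fix this fault. The behavior is poorly documented, so verify it in your material.

Diagnosis: Under your usual conditions, blot nuclei, plant H2A, plant H2B and their preassembled dimer or equimolar mixture. Start with 0.5–1 µg per histone, equal in single and combined lanes. Among the purified samples, signal restricted to the combination points to a partner requirement. Inspect the stain as well, because plant histones may migrate differently from animal ones, and well-separated partners are unlikely to reunite.

Confirmation: Incubate strips bearing each histone with the other in solution, using buffer on duplicates, then rinse and probe. This overlay should rescue detection. An ELISA should likewise detect dimer but neither subunit, although conventional antibodies detect both.

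Remedy: If confirmed, calibrate with an antibody that binds H2B alone, since the nanobody's signal may vary with reassociation. If assembled complexes also fail, investigate variants, modifications or another target.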